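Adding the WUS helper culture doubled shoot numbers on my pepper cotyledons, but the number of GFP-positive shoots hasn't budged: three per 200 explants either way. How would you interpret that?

The helper is probably boosting regeneration from cells that never stably received your GFP construct. WUS moves between cells, so untransformed neighbours benefit too. Three versus three is, however, too few to exclude a modest gain.

1. Check delivery by scoring GFP at the cut edges on days three and fourteen. If it is sparse, try younger cotyledons and 100 to 200 µM acetosyringone. Keep the GFP strain's density constant, adding helper at about a tenth of that.
2. If GFP sectors are plentiful but shoots arise elsewhere, tighten selection, running the kill curve with helper present.
3. PCR about twenty negative shoots for GFP and WUS to distinguish escapes, helper-only events and silenced GFP.

If tuning fails, put inducible or excisable WUS on the GFP T-DNA to favour transformed cells.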